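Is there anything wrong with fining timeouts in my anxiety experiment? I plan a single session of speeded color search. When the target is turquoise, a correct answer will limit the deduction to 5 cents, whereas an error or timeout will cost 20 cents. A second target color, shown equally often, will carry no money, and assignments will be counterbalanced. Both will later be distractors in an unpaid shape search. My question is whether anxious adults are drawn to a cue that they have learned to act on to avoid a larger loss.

Charging more for a miss than for a correct answer is the standard arrangement, and its flaw is that it rewards attending to a color that supposedly carries a penalty. That matters when the aim is to punish attention. For that purpose you would leave misses free, and in one-session color search with 10-cent stakes and negative miss feedback, people still answer about two-thirds of the losing color's trials correctly.

Your question, however, is about acting to avoid a larger loss. Finding turquoise saves 15 cents, and that saving is exactly what you want participants to learn. Removing the fine would leave them nothing to avoid by responding.

Train both colors as planned. In the shape search, take each person's mean correct response time with the avoidance color as distractor, subtract the mean with the trained unpaid color, and relate the difference to anxiety. Describe it as distraction by a cue for loss avoidance. Keep the 20-cent fine and run the experiment.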